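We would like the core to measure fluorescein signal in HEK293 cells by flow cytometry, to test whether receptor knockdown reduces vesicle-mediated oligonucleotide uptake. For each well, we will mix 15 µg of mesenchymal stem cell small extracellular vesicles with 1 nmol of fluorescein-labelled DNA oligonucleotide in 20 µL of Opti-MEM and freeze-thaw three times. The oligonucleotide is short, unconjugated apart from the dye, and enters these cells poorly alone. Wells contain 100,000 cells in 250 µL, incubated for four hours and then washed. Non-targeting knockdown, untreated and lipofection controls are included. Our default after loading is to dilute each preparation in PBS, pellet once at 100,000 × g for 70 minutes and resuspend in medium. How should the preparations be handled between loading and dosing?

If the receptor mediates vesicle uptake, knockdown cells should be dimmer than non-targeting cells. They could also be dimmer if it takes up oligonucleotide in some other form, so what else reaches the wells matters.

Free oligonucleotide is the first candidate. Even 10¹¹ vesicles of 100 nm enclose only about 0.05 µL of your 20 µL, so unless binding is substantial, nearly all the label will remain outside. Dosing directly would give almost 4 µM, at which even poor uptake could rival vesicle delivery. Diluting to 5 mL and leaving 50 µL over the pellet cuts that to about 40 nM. That lower background helps only if the loaded vesicles return from the tube in measurable amounts. They carry a few picomoles at best, and 15 µg must be found and resuspended as a pellet you can barely see. If most is lost, both cell groups will sit near autofluorescence, and the receptor will look irrelevant whatever it does.

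These figures show the danger without settling its size. It took an experiment to show that one ultracentrifugation of so small a loaded preparation can leave almost no vesicle-associated label. Support for this is limited, and poor pelleting is the suspected cause, although cargo may also escape. You could see it by binding spun and unspun samples to aldehyde/sulfate latex beads and comparing their fluorescence, which should precede any adoption of a cleanup.

Background from an oligonucleotide that enters poorly can be measured and subtracted, whereas discarded signal is gone. Omit the PBS dilution and spin, and dose the entire freeze-thawed mixture into a final 250 µL. Alongside it, give knockdown and non-targeting cells 1 nmol of oligonucleotide treated identically without vesicles, which also reveals any effect of the receptor on free uptake. Subtract that value within each cell group and compare the remainders as vesicle-dependent uptake.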